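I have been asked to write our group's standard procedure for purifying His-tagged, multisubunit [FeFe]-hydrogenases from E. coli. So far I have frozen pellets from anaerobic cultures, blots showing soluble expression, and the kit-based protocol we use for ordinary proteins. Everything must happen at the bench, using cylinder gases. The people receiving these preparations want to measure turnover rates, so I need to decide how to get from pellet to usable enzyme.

My biggest decision is how to open the cells. A detergent kit is tempting because the tube stays shut, but it can yield a complex that purifies with only a few percent of its attainable activity. A gel would never warn me. Nitrogen and argon can protect the enzyme adequately during sonication, so that will be my default.

1. I will saturate every buffer with nitrogen and flush pellets, suspensions and extracts with argon.
2. For each litre of culture, I will use 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole and 1 mM DTT, adding lysozyme, DNase I and, for flavin-containing complexes, 2 mM FMN.
3. I will sonicate at about 20% amplitude, alternating 5-second pulses and rests, with the tip submerged under an argon blanket. Ice water will hold the sample below 10 °C. For 50 mL, I will allow 20 minutes of pulses, stopping when protein release levels off.
4. I will clarify in sealed tubes at 20,000 × g for 20 minutes at 4 °C and promptly purify on nickel resin equilibrated in the buffer minus FMN.
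5. I will determine specific activity in extract and eluate by following benzyl viologen at 578 nm and 37 °C in hydrogen-saturated buffer, against a nitrogen control. About 20 µg of purified enzyme is my starting amount. Hydrogen evolution from reduced methyl viologen will provide confirmation, although neither assay tests physiological partners.

For each new enzyme, I will also check that the resin tolerates dithionite and compare buffers with and without a fresh addition, since some hydrogenases reportedly fade faster without it.

This default rests on limited evidence. Detergent damage, oxidation and cofactor loss are all possible explanations, so the buffer and sonication belong together. Anyone wanting the kit should first test both routes on one divided pellet with identical additives.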